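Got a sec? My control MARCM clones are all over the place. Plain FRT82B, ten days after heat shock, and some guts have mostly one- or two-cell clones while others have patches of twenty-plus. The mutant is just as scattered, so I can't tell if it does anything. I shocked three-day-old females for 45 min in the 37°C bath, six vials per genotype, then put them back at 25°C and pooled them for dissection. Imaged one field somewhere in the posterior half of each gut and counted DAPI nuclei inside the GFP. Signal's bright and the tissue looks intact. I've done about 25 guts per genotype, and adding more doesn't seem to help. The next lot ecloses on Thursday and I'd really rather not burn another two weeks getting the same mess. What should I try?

My best bet is that you're sampling different regions. Stem cell division rates vary sharply along the posterior midgut, so one loosely placed field can give either result. Before Thursday, tile the posterior half of five or six control guts from each extreme, if you still have the slides.

If clone size tracks position, always image the same region, such as R4, at a fixed fraction of gut length from the hindgut junction.

If whole guts are high or low, suspect vial conditions or mating status, since bacterial buildup and mating both drive division. Check the food for a slimy film, especially in any vials of unmated females. Keep about 15 females with five males per vial, flip every two days, and stop pooling, which hides vial effects.

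If big patches occur mainly where labelling is dense, clones are probably merging. Try a 20 to 30 minute shock, with vials submerged to above the bottom of the plug for even heating.

For Thursday's lot, fix the region and husbandry regardless, keep an unshocked vial to check background, and dissect half at day five to seven as a fallback with less merging. Score single cells separately, since many are transient clones without a stem cell. Then take the median size of the remaining clones per gut and plot it by vial before comparing genotypes.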